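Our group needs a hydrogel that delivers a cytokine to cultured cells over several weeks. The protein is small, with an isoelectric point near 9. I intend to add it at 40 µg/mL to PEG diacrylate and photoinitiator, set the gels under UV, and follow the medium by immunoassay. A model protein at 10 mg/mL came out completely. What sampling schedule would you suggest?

Change the loading before you schedule anything. Photocuring can leave a cytokine this dilute almost entirely undetectable. Radicals seem to consume a limited amount of protein, which your abundant model would barely register.

Cast protein-free gels from 10% PEG diacrylate (4 kDa), 0.5% Irgacure 2959 and 5% 3-sulfopropyl acrylate potassium salt in PBS. The last ingredient holds basic proteins by charge. Give them ten oxygen-free minutes at 365 nm and five days of washing, followed by sterilisation and three rinses. Then let each absorb cytokine from five times its cast volume, at about 2 µg/mL, for a day at 37 °C.

Sample by replacing all the medium, which should contain serum, at 2, 4 and 6 hours, each day to day five, then every few days. Express cumulative release relative to what the gel absorbed, found by comparing the leftover solution with a no-gel control.

The evidence for prolonged delivery covers only IL-4 in vitro. Pilot your own protein at its working concentration, and test late samples on cells beside fresh cytokine and blank-gel medium.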